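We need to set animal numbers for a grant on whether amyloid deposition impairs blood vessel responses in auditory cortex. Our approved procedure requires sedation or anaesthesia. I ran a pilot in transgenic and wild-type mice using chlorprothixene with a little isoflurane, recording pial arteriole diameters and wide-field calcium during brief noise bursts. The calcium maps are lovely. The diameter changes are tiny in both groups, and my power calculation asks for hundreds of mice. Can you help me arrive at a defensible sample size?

Pilot values like these are produced by a chain running from neuronal activity to relaxation of the vessel wall, and your calcium maps test only its beginning. Chlorprothixene can shut down most of the dilation while those maps stay convincing. With both genotypes pressed towards zero, a real difference collapses and the required sample balloons. Adding isoflurane may not undo this, and a longer sound is no remedy. You need a new pilot before you calculate anything.

1. Remove chlorprothixene altogether. This change matters most. Induce briefly and hold every mouse at about 1% isoflurane, where dilation is slower but retained, and often bigger than in waking animals. Stay below about 1.5%, beyond which it is reported to diminish.
2. Let the resting diameter level off before collecting trials.
3. Find the responsive area and separate arteries from veins, for instance by dual-wavelength intrinsic imaging.
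4. Sample equivalent sizes and depths in each genotype. Arteries wider than 50 µm are delayed most.
5. Play 80 dB white noise for 2 seconds, interleaving silent trials. Use the first traces to choose the peak window and trial interval, since awake timings could miss the maximum.
6. Average the trials and find 100 × (peak diameter − baseline diameter) / baseline diameter. Keep the baseline, onset and peak times too.
7. Require wild-type dilation to be plainly larger than silent fluctuations. Support for this advice is narrow and results differ between labs, so test it in your own line. Weak responses in enlarged vessels suggest too much isoflurane.
8. Estimate the between-mouse standard deviation, s, and choose the smallest difference worth detecting, d. For 80% power at two-sided 5% significance, you need approximately 16 × s² / d² mice per group, plus an allowance for losses and uncertainty in s.

State in the grant that these numbers concern anaesthetised mice, because even light isoflurane changes neurovascular coupling.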